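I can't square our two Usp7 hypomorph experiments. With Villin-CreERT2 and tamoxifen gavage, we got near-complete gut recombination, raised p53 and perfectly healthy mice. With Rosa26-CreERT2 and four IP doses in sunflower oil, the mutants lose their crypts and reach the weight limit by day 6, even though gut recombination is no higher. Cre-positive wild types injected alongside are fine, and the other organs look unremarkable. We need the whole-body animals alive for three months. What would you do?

I'd switch the Rosa26 animals to subcutaneous tamoxifen and pilot it first. Your experiments differ in both driver and route. My best bet is that crypts with raised p53 cope until they meet a second insult, here IP tamoxifen in oil, probably through peritoneal irritation. That can make a survivable genotype look lethal. Healthy Cre-positive controls don't exclude this, because their crypts aren't sensitised.

The other main possibility is that Usp7 loss in stroma or immune cells removes support for the epithelium, which a route change won't fix.

1. With the route on your animal protocol, give the same four doses under the back skin, rotating sites and checking for leakage. This can spare the gut with comparable recombination, though that needs confirming for Usp7.
2. Give other Rosa26 mutants your successful gavage regimen, and Villin mutants the IP regimen, with three or four per group plus controls. Sick Villin mice implicate the regimen, while Rosa26 mice failing by every route implicate deletion outside the epithelium.
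3. Include a gentler Rosa26 arm, such as three gavages of 100 mg/kg, two to three days apart, in fresh corn oil.
4. Weigh daily for two weeks and provide wet mash from the start. Check any casualties for peritonitis and examine their marrow, which is easily overlooked.
5. Measure recombination in your key tissues at two weeks and three months, since survival could reflect poor induction or replacement by unrecombined cells.

If the crypts are lost by both new routes, lower the dose and accept mosaic deletion, or use tissue-specific drivers for the long study.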